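Dear student,

A tube of the fluorescent protein smURFP can glow brightly while most of its chains lack pigment. This happens when the bacteria making it are strongly induced, probably because chains appear faster than pigment does. Whenever one process depends on another keeping up, turning up the first can leave you with mostly unfinished material.

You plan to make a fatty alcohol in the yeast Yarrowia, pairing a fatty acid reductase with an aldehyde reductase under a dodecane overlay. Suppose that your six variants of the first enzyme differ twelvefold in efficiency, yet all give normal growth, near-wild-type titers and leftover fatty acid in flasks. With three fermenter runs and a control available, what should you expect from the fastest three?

Your first enzyme resembles the induction, and your second the pigment supply. But an empty protein chain is merely unfinished, whereas an aldehyde is reactive, so you must watch growth too. At fermenter flux, I suspect that your fastest strains could grow worse and yield less than you hope. Aldehyde oxidised back to acid might even persuade you that they are too slow.

Limited evidence from diol production says that a much weaker enzyme, undistinguished in flasks, can win in the fermenter. To find out in your yeast, estimate each variant's rate from kcat and Km at several plausible substrate levels. Run the best flask producer, the slowest that holds its titer, and one filling the largest gap, against wild type. Measure alcohol, acid and biomass over time, and repeat the winner before making more mutants.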